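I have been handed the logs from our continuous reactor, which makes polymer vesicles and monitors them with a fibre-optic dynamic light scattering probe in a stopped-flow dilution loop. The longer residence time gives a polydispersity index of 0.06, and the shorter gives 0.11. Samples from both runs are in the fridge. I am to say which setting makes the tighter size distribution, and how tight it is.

Ordinarily I would pick 0.06 and quote its square root, but that index responds to stray aggregates and barely registers small particles. Putting the probe on a reactor changes none of this. Either product could be broad, and their true order could be reversed. I will first look at both retained samples by transmission electron microscopy to see whether they contain only vesicles. Next I will fit their small-angle X-ray scattering curves and compare radius standard deviation over mean radius. Until then, my report will leave both width and winner undecided.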